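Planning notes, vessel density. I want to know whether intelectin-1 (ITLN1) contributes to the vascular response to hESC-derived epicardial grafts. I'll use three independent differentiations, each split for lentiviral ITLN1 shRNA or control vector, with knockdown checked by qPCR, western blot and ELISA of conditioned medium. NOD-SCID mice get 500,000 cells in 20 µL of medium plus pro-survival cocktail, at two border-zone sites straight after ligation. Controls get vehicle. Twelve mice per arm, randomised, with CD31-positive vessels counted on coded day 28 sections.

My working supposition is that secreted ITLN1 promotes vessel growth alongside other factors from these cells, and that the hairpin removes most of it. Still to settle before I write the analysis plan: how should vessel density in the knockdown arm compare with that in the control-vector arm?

An shRNA lowers ITLN1 transcript in the grafted cells, so they secrete less of the protein while continuing to release their other factors. Host endothelium responds to that whole mixture, and CD31 counts at day 28 record the accumulated effect. Removing most of one contributor should therefore remove part of the graft's benefit.

Could poor graft survival hide the difference? Many injected cells will be lost early, but both cell arms share the same differentiations, lentiviral exposure, dose, cocktail and host strain. That loss limits the size of the response in both arms, and there is no particular reason for it to favour either.

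On my supposition, vessel density should be lower in the knockdown arm than in the control-vector arm, while probably remaining above vehicle. The expected order is control vector, then knockdown, then vehicle. I can't predict the size of the gap, because it depends on ITLN1's share of the response, and a small share could be missed with twelve mice per arm.

The primary comparison will be knockdown against control vector for border-zone vessels per mm². I'll average sections to one value per mouse, include differentiation as a blocking factor, and report the difference with its confidence interval. Comparing each cell arm with vehicle will show how large the graft response is and how much of it survives knockdown.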